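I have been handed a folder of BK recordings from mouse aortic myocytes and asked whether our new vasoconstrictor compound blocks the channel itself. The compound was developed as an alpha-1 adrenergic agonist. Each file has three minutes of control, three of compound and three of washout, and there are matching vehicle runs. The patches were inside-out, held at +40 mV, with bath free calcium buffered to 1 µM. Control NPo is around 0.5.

I will compare each patch directly with its own control, taking fractional inhibition as 1 − NPo(compound)/NPo(control). For each steady segment, NPo is Σ(j × t_j)/T, with t_j the time spent with j channels open and T the segment length.

An alpha-1 agonist would give me pause in cell-attached recordings. There, released calcium could stimulate BK channels enough to conceal inhibition, and I would want calcium held high with ionomycin beforehand. These patches are excised, though. The buffer sets the calcium that the channels see, and openings are plentiful, so the ordinary analysis stands.

I will detect openings at half amplitude, calculate the ratios, and set them against the vehicle runs to allow for rundown. Recovery on washout would strengthen the case for block. I also need to measure unitary current, since very fast block can appear as smaller openings.

If neither measure changes, I will report no detectable direct block at this concentration and voltage. Receptor signaling in intact cells is a separate question.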